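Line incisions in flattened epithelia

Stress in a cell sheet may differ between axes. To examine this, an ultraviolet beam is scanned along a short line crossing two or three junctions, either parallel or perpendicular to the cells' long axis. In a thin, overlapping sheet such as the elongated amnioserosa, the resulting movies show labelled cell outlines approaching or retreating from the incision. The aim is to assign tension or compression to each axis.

The path must be chosen with the nuclei visible. Nuclei in these sheets frequently lie beneath junctions, and a line has more opportunity to meet one than a point does. Nuclear hits are associated with outward movement in tissue that otherwise moves inward. If one orientation crosses more nuclei, an outline marker alone could thus suggest tension along an axis that has none.

Label histones and junctions in contrasting colours, and establish the width of damage with pilot incisions. Acquire a stack through the nuclei just before cutting, and position the line so that its entire length clears them, shortening it if necessary. Repeat the stack afterwards and score nuclear injury without knowledge of the motion. Compare orientations using only incisions that spared nuclei, and report the remainder separately. Retreating edges suggest tension only once a hit has been excluded.

The evidence is correlative and comes from junction cuts in one tissue, so test it by drawing some lines across nuclei. The precaution matters less where nuclei lie well below the damage, and it does not undermine ordinary recoil at myosin-rich junctions.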